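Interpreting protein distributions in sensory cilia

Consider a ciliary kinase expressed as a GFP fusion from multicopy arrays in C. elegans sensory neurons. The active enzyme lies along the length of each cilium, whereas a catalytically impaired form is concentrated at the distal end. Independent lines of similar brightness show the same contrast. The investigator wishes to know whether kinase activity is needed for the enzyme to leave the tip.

First establish that the contrast survives a change of tag. Many GFPs associate weakly with themselves and may retain a protein once it is locally abundant, a condition that perhaps only the mutant meets. The GFP-tagged wild type, matched brightness and independent lines therefore cannot exclude an artifact. Fuse both kinases to an unrelated monomer such as mCherry, leaving the constructs otherwise unchanged, and compare background-corrected tip-to-shaft ratios at similar expression. Pursue mechanism if the mutant is enriched with both tags. Until then, the accumulation is a property of that GFP fusion alone.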